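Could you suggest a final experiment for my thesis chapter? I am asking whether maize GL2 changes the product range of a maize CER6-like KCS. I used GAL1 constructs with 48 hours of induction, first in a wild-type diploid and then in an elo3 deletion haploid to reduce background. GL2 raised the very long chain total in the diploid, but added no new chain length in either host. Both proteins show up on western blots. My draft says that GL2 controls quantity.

Reclone both genes behind the constitutive GPD promoter and grow them in your wild-type diploid on glucose for 72 hours. Maize pairs that stop at 28:0 after galactose induction can reach 30:0 this way, so your conclusion could reverse. Make all three changes, as the decisive one has not been identified.

Use high-copy plasmids and selective medium at 30°C, with triplicates of the pair, KCS alone, GL2 alone and empty vectors. Establish with dilute standards that you can detect 30:0 and longer products. Tabulate the total and the longest chain separately. If only the pair makes a longer product, verify it in a second diploid background.

Your haploid does not settle the matter. Such strains can fail to show extension even under GPD, whether because of the deletion, ploidy or something else. The blots establish only that the proteins are present.

Until the repeat is done, have the chapter specify promoter, medium, time and strains, and say that these conditions may have masked longer products.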